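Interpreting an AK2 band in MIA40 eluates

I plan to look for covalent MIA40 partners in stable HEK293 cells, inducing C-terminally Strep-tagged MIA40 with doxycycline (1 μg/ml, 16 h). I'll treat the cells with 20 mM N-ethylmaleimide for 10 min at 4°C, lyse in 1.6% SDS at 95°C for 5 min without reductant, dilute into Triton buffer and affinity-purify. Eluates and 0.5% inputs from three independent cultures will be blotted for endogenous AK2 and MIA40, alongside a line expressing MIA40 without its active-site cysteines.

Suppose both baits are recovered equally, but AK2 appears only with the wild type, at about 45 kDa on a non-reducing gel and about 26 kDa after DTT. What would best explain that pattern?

Let's follow AK2 from the ribosome. It is made in the cytosol, where some is degraded, and the rest enters the mitochondrial intermembrane space. There, MIA40 oxidises incoming substrates through a temporary disulfide with its active-site cysteine. Most AK2 has already folded and moved on, so we can catch only a small fraction.

Next we add NEM, which enters cells and caps free thiols while leaving existing disulfides intact. Could the link instead form after lysis? That would require enough thiols to escape 20 mM NEM and then find this partner after boiling in SDS and dilution, which is unlikely. Some real adduct may resolve before trapping, but that only weakens our band.

Hot SDS strips away noncovalent partners, so free AK2 leaves in the flow-through while covalently attached AK2 follows the tag onto the beads. Sticking to the resin would give us 26 kDa AK2 without DTT, and in both lines. Instead, we see roughly the sum of 26 kDa AK2 and a tagged MIA40 approaching 20 kDa. DTT releases the monomer, and the equally recovered mutant ties the link to the active site.

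Could the tag or overexpression have created the association? Extra MIA40 could certainly change how much we trap. To invent the pairing, though, it would have to drive a reaction that native MIA40 essentially never performs. A small C-terminal tag adds no cysteines, and endogenous AK2 is a disulfide-containing resident of the compartment that MIA40 supplies, so that is a poor explanation.

We are therefore best placed to read the band as a roughly one-to-one, disulfide-linked MIA40–AK2 adduct, consistent with an intermediate in AK2's import and oxidative folding. The MIA40 blot should show a matching DTT-sensitive band, although other adducts may overlap it. Its intensity won't tell us how much AK2 is bound at natural MIA40 levels.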